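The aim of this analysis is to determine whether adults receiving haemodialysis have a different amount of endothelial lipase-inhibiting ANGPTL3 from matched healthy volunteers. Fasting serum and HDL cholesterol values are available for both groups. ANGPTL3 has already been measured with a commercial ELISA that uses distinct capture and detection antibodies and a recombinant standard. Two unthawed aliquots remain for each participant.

A direct comparison of the existing values would mistake abundance for inhibitory capacity. The ELISA includes full-length monomer, which seems to be both inactive and the commonest serum form, whereas its standard is likely to be mostly trimer. The active concentration could be less than half that reported, and kidney disease might alter the fraction.

The primary outcome will therefore be trimer concentration, measured with a single N-terminal monoclonal in both biotinylated and labelled form. Only oligomers can bind both reagents. The wild-type calibrator will be checked by blue native PAGE.

Before testing participants, we will fractionate a pool from each group on Superdex 200. Acceptance requires one early trimer peak that grows with added wild type and barely responds to L124A, although that mutant must increase total signal. Any response to purified ANGPTL3/8 will be corrected.

We will compare trimer levels between groups and relate them to HDL. Total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio will accompany them, because the ratio's apparent stability rests on scant data from healthy people.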